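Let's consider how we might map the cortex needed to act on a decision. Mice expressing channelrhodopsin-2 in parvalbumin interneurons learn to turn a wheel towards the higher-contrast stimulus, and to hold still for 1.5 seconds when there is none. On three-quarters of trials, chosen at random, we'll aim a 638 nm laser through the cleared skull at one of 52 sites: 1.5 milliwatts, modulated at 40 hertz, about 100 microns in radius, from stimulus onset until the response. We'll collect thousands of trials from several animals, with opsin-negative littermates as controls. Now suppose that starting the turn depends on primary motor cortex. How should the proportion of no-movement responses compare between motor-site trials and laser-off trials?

Imagine that you finish with a flat map, well-behaved littermates and good task performance, and conclude that motor cortex is dispensable. The step none of those checks can see is whether the light ever made the interneurons fire. Opsin-negative mice reveal effects of light alone, but they look the same whether or not silencing works in the experimental animals.

My first thought is that 1.5 mW might be too weak. Over a 100 micron radius, though, that is roughly 50 mW per square millimetre before skull and tissue losses. With blue light, this is a reasonable dose for driving parvalbumin cells and suppressing local cortex, so the power itself is not the obvious fault.

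The wavelength is. Channelrhodopsin-2 responds best near 470 nm, and its sensitivity has become very small by the high 500s. At 638 nm, it is orders of magnitude below the peak. Red light penetrates tissue better, but that gains you perhaps a few-fold, nowhere near enough to compensate. The interneurons will be essentially undriven, and pyramidal cells will keep firing. The mice might see the red light, but any resulting distraction would also occur in the littermates and would not reflect silencing.

As written, you should expect about the same proportion of no-movement responses on motor-site and laser-off trials, even though initiating the turn depends on motor cortex. The result would be a false negative. Switch to a laser near 473 nm with a blue masking light, or keep 638 nm and use a red-shifted opsin such as ChrimsonR. Before collecting the map, record beneath the spot to confirm that pyramidal firing falls. With effective silencing, you should then see more no-movement responses at motor sites on trials that call for a turn.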